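A molecule can be plentiful and still escape detection if the part that an assay recognises is covered. Lipid-anchored proteins, for example, are identified by their preference for detergent over water. Aggregating forms of these proteins partly lose that preference, probably because they enclose their own lipid, and so anchoring is underestimated.

The cover can also be a partner. In bacterial biofilms, strands of extracellular DNA keep fluorescent probes from the RNA bound to them. The strands look free of RNA until limited digestion lets the probes in. In neither case does a low reading mean a low amount.

**Worked case**

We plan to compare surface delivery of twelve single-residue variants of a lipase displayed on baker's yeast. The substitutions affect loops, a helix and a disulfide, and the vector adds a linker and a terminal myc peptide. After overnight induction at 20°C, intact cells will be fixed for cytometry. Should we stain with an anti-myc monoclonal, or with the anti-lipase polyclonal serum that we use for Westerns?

One of these reagents recognises the very structure being varied. When a structure shifts, exposed sites may turn inward, and the most affected samples will seem the emptiest. The lipase epitopes match the anchor and the RNA, while refolded protein would take the place of the aggregate or DNA. A well-delivered variant could thus be scored as trapped inside. Stripping away the cover is unattractive here, because it belongs to the protein and the cells must stay intact.

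In a bacterial autotransporter, one substitution can abolish polyclonal staining despite normal export, function and Western detection, probably by this kind of concealment. In yeast that is only a suspicion, but it favours anti-myc, whose short epitope lies outside the altered fold. Include untagged and non-secreted controls, and co-stain an aliquot with the serum. A myc-positive, serum-negative variant would show that recognition had failed while delivery continued. Before calling any dark variant defective, check by blotting whether protease removes it from intact, unfixed cells while sparing an internal control.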